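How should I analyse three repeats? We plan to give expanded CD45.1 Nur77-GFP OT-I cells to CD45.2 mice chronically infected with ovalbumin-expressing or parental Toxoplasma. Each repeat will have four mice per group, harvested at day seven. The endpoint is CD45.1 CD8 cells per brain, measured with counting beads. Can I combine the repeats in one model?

Best answer: A late harvest of cells carrying an activation reporter raises the question of whether that signal still separates stimulated from unstimulated cells. In this model it may not. For unknown reasons, day-seven GFP can be alike with and without antigen, which is why recognition in nodes is judged by dye dilution against parental infection.

That failure can only mislead you if GFP enters the measurement, either as the outcome or as a gate. Your cells are identified by CD45.1 and counted against beads, so a bright donor and a dim donor each count once. The reporter could fail completely without moving your result.

Combine the repeats as usual. Treat each mouse as one observation, with parasite strain as the factor and experiment as a block. Log-transform the counts if their spread calls for it, and report the strain effect with its confidence interval.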